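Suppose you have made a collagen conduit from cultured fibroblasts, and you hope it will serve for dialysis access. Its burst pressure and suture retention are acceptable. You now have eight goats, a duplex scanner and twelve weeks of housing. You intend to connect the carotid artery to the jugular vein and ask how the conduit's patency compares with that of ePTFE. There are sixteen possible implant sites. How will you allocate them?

Use only one site in each goat, and preserve the opposite jugular. Draw lots so that each material gets two left necks and two right necks, and call it a feasibility study.

I know you wanted all sixteen, with every animal as its own control. But think about how blood leaves the head. Either material can make the vein wall thicken where the graft joins it. Do that on both sides and, within about a month, drainage may depend on collaterals that cannot cope. The brain swells, and you lose the goat.

So look at both veins every week. If both are tightening, your first concern is the brain. Call the veterinarian and scan more often, even if the goat is eating and the graft flows beautifully. Head pressing, staggering, blindness or seizures need emergency care.

How often does this happen? We don't really know, and experience varies between groups. If you ever must graft both sides, check for yourself by following a few animals past four weeks, with neurological humane endpoints agreed beforehand.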